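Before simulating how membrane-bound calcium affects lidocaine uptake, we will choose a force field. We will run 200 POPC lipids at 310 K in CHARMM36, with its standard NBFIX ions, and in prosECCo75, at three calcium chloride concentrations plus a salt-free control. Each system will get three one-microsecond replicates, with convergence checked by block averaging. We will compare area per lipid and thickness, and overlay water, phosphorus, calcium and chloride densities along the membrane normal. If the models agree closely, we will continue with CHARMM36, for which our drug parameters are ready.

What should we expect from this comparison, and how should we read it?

Close agreement is quite likely, but it would establish less than the decision rule assumes. Both models were adjusted to curb excessive calcium binding. NBFIX does this by increasing the effective contact distance between selected ion and oxygen pairs, while prosECCo75 scales charges to represent electronic screening. They share much of their lipid parameterisation, so similar areas and thicknesses, with modest changes on adding salt, would be unsurprising.

The main risk is that similar density profiles conceal different kinds of binding. NBFIX may leave calcium largely hydrated beside the phosphates, whereas charge scaling may permit more direct contact with lipid oxygens. Those states can occupy nearly the same depth, and averaging across a rough, fluctuating interface blurs what separation remains. I am more confident that the profiles could hide this difference than I am of its size. It matters because calcium that sheds water and bridges lipids could obstruct lidocaine, especially its protonated form, differently from a mobile, hydrated ion.

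Sampling is a smaller concern. Calcium exchange can be slow, but both corrections weaken binding, and three microsecond replicates with block averaging should expose serious drift. Two hundred lipids are adequate for these local properties, and the salt-free controls separate baseline lipid differences from calcium effects. Nothing here calls for larger or longer simulations.

Run the systems as planned, but add calcium coordination to the selection criterion. From the same trajectories, calculate radial distributions to phosphate, carbonyl and water oxygens, and use their first minima to count directly bound ions and the lipids each one contacts. If those also agree within replicate uncertainty, continue with CHARMM36. If they differ, the comparison has not shown which model is right, and the key lidocaine contrast, salt-free against one calcium concentration, should be run in both before any effect is attributed to bound calcium.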